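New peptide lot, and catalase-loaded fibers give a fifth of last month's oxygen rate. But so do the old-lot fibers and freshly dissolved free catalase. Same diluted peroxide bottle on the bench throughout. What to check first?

Check the peroxide first. It's common to all three samples, and dilute solutions decompose on the bench, especially with light or trace contamination. Catalase's rate is roughly proportional to peroxide concentration in typical assays.

Make a fresh dilution from refrigerated stock and rerun free catalase with old and new side by side. You can also read both at 240 nm in quartz, where 10 mM gives about 0.44 over 1 cm. If fresh peroxide restores the rate, dilute it daily and repeat the lot comparison.

If the peroxide is at full strength, check the oxygen measurement for leaks, calibration drift or a tired probe membrane. After that, try fresh buffer and another vial of catalase.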